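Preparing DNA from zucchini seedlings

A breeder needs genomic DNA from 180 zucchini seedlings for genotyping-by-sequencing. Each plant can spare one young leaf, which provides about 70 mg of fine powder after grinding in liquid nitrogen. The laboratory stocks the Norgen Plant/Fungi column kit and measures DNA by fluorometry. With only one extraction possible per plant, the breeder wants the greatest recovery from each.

Replace the kit's 65°C incubation with ten minutes at about 25°C, inverting two or three times, and leave the other steps unchanged. Expect roughly three times as much DNA from squash, usually with better A260/A230. Heating seems helpful, but released DNA must also bind to silica, and hot CTAB buffer may dissolve polysaccharides that hinder binding. This explanation is unproven and the evidence comes from one laboratory, so confirm the gain on divided spare powder. For grasses or SDS-based kits, 65°C remains the starting point.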